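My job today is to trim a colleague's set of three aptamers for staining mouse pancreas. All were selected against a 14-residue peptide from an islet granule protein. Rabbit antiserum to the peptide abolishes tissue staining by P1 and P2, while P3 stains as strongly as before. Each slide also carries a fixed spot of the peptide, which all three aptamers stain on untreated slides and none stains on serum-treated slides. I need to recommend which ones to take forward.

Unblocked staining can mislead when an antiserum occupies one part of a peptide and the aptamer binds another. Fourteen residues would allow that. In such a case, I would expect the aptamer to keep binding the peptide even with antibodies on it.

The spots answer that question. P3 binds the bare peptide and stops binding after serum treatment, on the very slides where its tissue signal persists. This serum therefore does block P3's site. The loss of P1 and P2 staining also shows that the antibodies reach the target within the sections. I have no reason to set up a bead assay in search of a free epitope.

I'll read the blocking control in the ordinary way. P3's pancreatic signal most likely comes from something else, so I'll record it as probably off-target and remove it from the set. P1 and P2 go forward to routine validation, ideally including knockout pancreas. I'll file the spot images beside the tissue images so that the reason for the decision is clear.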